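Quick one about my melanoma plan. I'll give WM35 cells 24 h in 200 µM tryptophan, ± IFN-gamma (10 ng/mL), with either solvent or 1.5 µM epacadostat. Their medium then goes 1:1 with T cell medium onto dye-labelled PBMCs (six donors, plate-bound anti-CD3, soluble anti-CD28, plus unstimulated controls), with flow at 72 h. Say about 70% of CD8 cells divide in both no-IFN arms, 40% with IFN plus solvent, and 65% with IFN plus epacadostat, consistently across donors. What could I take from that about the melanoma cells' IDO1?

Interferon-gamma induces IDO1, which converts tryptophan to kynurenine, and epacadostat blocks that reaction. Here interferon lowers division by 30 percentage points and the inhibitor restores 25 of them.

Both agents travel with the medium, at up to 5 ng/mL interferon and 0.75 µM epacadostat, so either might act directly on the T cells. However, epacadostat alone leaves division at 70%, which argues against a general stimulatory effect. Interferon is present in both the suppressed and rescued arms, so any IDO1-independent effect accounts for only about five points.

A subtler possibility is that transferred interferon induces IDO1 in the PBMC monocytes, which transferred epacadostat then inhibits. That could give the same pattern. But PBMCs stimulated through CD3 and CD28 make abundant interferon themselves, typically reaching roughly nanograms per millilitre within a day. Monocyte IDO1 should therefore be induced in the no-IFN arms too, where inhibiting it makes no difference. A head start of some hours would have to turn no detectable suppression into a 30-point fall. That is less likely than an effect of medium already altered by the melanoma cells, although monocytes could contribute.

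The mechanism needs more care than tryptophan starvation alone. Fresh RPMI-type medium restores roughly 12 µM tryptophan even if the melanoma cells consumed everything, which is enough to start proliferation. Meanwhile, the 200 µM supply allows up to about 100 µM catabolites after mixing. Catabolites are thus a plausible cause, perhaps helped by tryptophan running low later.

The likeliest reading is that interferon-induced IDO1 activity in WM35 cells makes their medium suppress CD8 proliferation and accounts for most of the observed effect. This applies to tryptophan-supplemented culture and does not separate catabolites from depletion. Adding epacadostat to the IFN-plus-solvent medium only at transfer would confirm the source, since suppression generated by the melanoma cells should persist.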